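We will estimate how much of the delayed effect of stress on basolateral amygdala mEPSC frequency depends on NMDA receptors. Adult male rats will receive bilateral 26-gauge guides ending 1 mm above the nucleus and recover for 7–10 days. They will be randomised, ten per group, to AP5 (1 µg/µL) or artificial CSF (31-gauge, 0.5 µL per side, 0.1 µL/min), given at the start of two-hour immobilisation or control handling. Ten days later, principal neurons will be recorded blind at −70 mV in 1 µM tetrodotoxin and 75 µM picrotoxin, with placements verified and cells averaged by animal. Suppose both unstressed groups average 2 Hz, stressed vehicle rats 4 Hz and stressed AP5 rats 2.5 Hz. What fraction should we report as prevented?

We will report about 75% as prevented. Stress raises mEPSC frequency by 2 Hz with vehicle but by only 0.5 Hz with AP5, so the fraction is (2 − 0.5)/2. The matching unstressed groups show that AP5 alone leaves no lasting shift in baseline, and surgery and infusion are common to all groups. The drug will have cleared long before day ten, so the difference reflects its action around the time of stress. We will test the stress-by-drug interaction and give a confidence interval for the fraction, using rats as the unit. The remaining quarter is the part this infusion did not prevent, and need not be independent of NMDA receptors.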